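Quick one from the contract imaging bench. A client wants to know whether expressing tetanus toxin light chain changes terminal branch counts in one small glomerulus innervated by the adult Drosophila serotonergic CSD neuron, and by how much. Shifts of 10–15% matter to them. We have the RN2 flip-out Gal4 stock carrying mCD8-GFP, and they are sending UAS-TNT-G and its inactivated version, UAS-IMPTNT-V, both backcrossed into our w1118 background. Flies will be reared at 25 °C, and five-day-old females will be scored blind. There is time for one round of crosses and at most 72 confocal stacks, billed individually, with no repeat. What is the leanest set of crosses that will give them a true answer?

The obvious economy is two crosses, active against inactivated toxin, with 36 stacks each. Backcrossing deals with most background differences, common rearing handles temperature, and blind scoring protects the counts. Flip-out labelling is stochastic, but you can select labelled flies before paying for stacks. Membrane GFP could affect the arbor, though every group carries it.

The component with the least secure claim to doing nothing is IMPTNT-V. Its mutation is meant to disable synaptobrevin cleavage, but the neuron still makes a foreign protein through development, from a separate insertion whose position backcrossing does not change. Any residual activity or effect of that protein could move a fine branch count by 10%. This would scarcely matter against a dramatic phenotype, but it is the size your client cares about. If both constructs reduced branching by 12%, you would report no effect, and if only the inactive one did, you would report an increase that never happened.

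Their question is what expressing the toxin does, so it needs a baseline without toxin protein. Driver crossed to w1118 supplies that. The inactive construct still earns its place, because it matches the extra UAS load, which might dim GFP and hide fine branches, and shows whether a change depends on the intact protease. Undriven UAS controls have no labelled neuron to score and add little.

A third group does cost precision. Assuming 15% variation between flies, 24 per group gives a 95% interval of about nine percentage points either side of a difference, against seven with 36. That is a tolerable price for a trustworthy baseline, although a 10% shift could remain unresolved.

Set up three crosses together: the RN2 stock to UAS-TNT-G, to UAS-IMPTNT-V and to w1118. Image 24 females from each, one stack per fly. Report TNT-G against the w1118 progeny as the effect, with its confidence interval, and use IMPTNT-V to judge protease dependence. The inactive toxin may well prove neutral, but I would not stake an unrepeatable 10% measurement on it.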